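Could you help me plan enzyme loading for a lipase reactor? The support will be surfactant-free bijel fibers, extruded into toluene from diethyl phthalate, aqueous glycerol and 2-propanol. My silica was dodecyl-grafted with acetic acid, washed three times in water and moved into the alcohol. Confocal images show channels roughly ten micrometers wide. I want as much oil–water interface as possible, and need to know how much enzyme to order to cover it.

Normally you would calculate loading from those images, but your channels are probably about ten times wider than necessary. Three washes leave the silica near pH 3, and its last aqueous pH influences its charge even in alcohol.

First remake the fibers. Bring the washed aqueous dispersion to a measured pH of 7–8 with 0.1 M NaOH, then centrifuge and redisperse twice in 2-propanol. Although charge might seem to hinder adsorption, these more ionized particles give finer channels. Confirm this from center to edge, then base your order on the new interfacial area.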